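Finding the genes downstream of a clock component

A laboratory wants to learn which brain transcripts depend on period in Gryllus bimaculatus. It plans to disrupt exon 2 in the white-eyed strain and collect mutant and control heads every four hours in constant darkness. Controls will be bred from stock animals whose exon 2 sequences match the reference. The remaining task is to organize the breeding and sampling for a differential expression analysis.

The comparison depends most on whether the controls have working period genes. This strain can already carry a large deletion that removes exon 2 and mimics a knockout. Carriers give normal sequence because only their intact chromosome amplifies. Two such parents produce about one quarter deletion homozygotes, whose RNA would pull the control profile toward the mutant profile.

Establish the families before collecting any heads.

1. Amplify exons 1, 2 and 3 and an unlinked control from virgin males and females. Repeated loss of exons 2 and 3 alone suggests a homozygous deletion, so set those animals aside.
2. Measure exon 2 against a single-copy autosomal gene by digital PCR. Accept ratios near 1 and reject those near 0.5.
3. Mate accepted animals in single pairs, checking offspring copy number and rhythms before pooling.
4. Derive both experimental groups from these families, and verify that mutants have two edited copies.

The deletion is documented in only one colony, and its effect in heterozygotes is unknown. Validate the assay locally, for example by checking that an equal mixture of intact and deletion DNA reads 0.5.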